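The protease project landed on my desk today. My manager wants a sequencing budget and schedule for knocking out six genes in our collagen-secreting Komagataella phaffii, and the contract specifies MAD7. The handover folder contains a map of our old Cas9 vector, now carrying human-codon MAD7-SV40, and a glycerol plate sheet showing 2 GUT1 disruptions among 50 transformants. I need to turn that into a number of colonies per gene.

I should budget for rebuilding the nuclease's localization signal before pricing the screen. A 95% chance of one hit takes ln(0.05)/ln(1−p) colonies. At our 4%, that means 74 per gene, or 444 overall. If p reached 60%, I would need four per gene.

A gain of that order is plausible at GUT1, because SV40 often serves MAD7 badly in this yeast. I'll substitute one C-terminal signal from the native Set7 protein, then pair both signals with a second human-codon gene, since signal and coding sequence interact. Recoding for the host is a poor shortcut that could cost me both edits and transformants.

All four plasmids will get the same GUT1 guide. I'll count transformants and score 40–70 random colonies each on glycerol. The evidence for Set7 is too slim to skip that check.

The final budget must come from pilots at the protease genes, with two guides each, because they may edit far less readily. I'll count only frameshifts toward p, allowing for roughly a third of edits being in frame.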